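Anti-Ly6G depletion in eosinophil-rich mouse lungs

Anti-Ly6G (clone 1A8), used to test neutrophil function, lowers lung eosinophils as well as neutrophils in BALB/c mice vaccinated with respiratory syncytial virus G protein plus alum and then challenged with the virus. The fall is seen five days after challenge, with 50 µg given intraperitoneally one day before challenge and one and three days after. Confirming only that neutrophils are gone can therefore credit them with work done by eosinophils.

Roughly two thirds of eosinophils in these lungs stain low to moderate for Ly6G, and this subset is lost after treatment. The antibody may remove them directly, or losing neutrophils may reduce their recruitment. Neither route has been isolated, and the second would make the fall an indirect neutrophil function. Whether eosinophils also fall in allergen models, helminth infections or other mouse strains is not established.

Identify both populations without Ly6G, because a Ly6G-negative gate discards the eosinophils that carry it, and injected antibody can mask the epitope. Lung eosinophils are CD11b-positive, Siglec-F-positive and CD11c-low, with high side scatter. Confirm identities on cytospins. Read eosinophil Ly6G in isotype-treated mice, using a fluorescence-minus-one control to resolve dim staining.

To check your model, compare absolute eosinophil counts in inflamed lungs after 1A8 and its rat IgG2a isotype control. If eosinophils are preserved, this confound is unlikely and the usual interpretation is reasonable. If they fall, add an eosinophil-directed arm. If you cannot count them, attribute effects only to anti-Ly6G treatment.

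A workable eosinophil-directed arm is anti-CCR3 (clone 6S2-19-4), given at 100 µg intraperitoneally in 200 µL PBS one day before challenge and two days after, with its own rat IgG2b isotype control. Verify that it spares neutrophils and removes eosinophils at least as thoroughly as 1A8 does. For each antibody, percent loss is 100 × (1 − treated count / isotype count).

If 1A8 changes the outcome and adequate eosinophil depletion does not, a neutrophil contribution is supported. If both change it in the same direction, eosinophil loss could explain both results, and the neutrophil role remains open. The first thing to try then is 1A8 against its isotype control in mice already lacking eosinophils. If the effect persists there, take it as support for a separate neutrophil role. Otherwise, report that anti-Ly6G changed the outcome while lowering both populations.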